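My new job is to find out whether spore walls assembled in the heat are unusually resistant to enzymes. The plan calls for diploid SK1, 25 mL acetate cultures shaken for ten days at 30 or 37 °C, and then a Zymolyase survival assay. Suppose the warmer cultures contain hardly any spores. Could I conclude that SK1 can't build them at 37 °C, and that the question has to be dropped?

I would be turning "not obtained this way" into "not possible". Close to a tolerance limit, that step is unsafe, because where a process stops can depend on how the cells are kept. Repeating the same procedure would only reproduce the same boundary.

All my evidence would come from shaken liquid, so I could understate the strain's range and abandon a workable project. For SK1 that is just what would happen: flasks give very few asci at 37 °C, while roughly nine cells in ten sporulate on agar. The cause is unknown, so I couldn't blame wall assembly either.

I'll keep 37 °C and make the spores on plates. Three colonies will each go into 5 mL YPD overnight at 30 °C. I'll take up each pellet in 450 µL water and spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Both temperature groups will get ten days on this medium, and I'll count asci before adding any enzyme.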